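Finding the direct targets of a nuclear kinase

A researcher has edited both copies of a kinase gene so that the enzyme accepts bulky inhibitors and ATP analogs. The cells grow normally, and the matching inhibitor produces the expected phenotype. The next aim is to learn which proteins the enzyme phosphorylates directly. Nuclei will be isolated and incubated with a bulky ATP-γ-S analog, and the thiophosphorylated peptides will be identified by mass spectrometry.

It is tempting to use the edited line as it stands. However, inhibition only requires that the drug block whatever kinase is present, whereas mapping requires enough new product to detect. A line that responds well to inhibitor can label so weakly that even established substrates are missed.

Before harvesting, therefore, express additional, tagged analog-sensitive kinase in the knock-in line. Verify the increase by immunoblot, then immunoprecipitate the tag and confirm that the kinase binds its regulatory partner. After labeling, alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. The signal should clearly exceed that of the knock-in alone, wild-type nuclei given analog, and overexpressing nuclei given ordinary ATP.

Site recovery can rise severalfold, although the evidence is narrow, so let your own blot decide. It is unsettled whether weak labeling reflects scarce enzyme or sites that already carry phosphate.

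Because surplus kinase may reach unnatural targets, compare candidates with phosphoproteomics of inhibitor-treated cells at endogenous expression. Omit overexpression when the knock-in already labels strongly and specifically and recovers known substrates.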